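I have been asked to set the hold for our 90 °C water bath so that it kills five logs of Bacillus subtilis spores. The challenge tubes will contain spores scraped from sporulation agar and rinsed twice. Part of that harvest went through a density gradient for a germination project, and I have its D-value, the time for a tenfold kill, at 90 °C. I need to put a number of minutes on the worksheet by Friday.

I should measure the kill time on the twice-rinsed spores themselves. Lightly washed spores outlast purified ones from the same harvest in wet heat, especially when grown on agar, so five times the recorded D-value will probably be too short. No general correction factor exists. I will heat the challenge suspension at 90 °C, plate timed samples, plot log10 of the surviving fraction and read where it reaches −5, since the curve may bend. Then I will add heating lag and a batch margin, and confirm the hold with that suspension in the coldest tube.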